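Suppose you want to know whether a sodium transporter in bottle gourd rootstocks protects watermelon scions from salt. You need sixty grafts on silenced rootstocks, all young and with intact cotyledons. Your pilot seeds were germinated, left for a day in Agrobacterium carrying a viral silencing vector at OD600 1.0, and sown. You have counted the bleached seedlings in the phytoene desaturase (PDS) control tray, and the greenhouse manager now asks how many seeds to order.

You could divide sixty by your pilot's success rate, but that would build a poor inoculum into the whole project. An OD600 of 1.0 comes from leaf infiltration. When seeds sit in bacteria for hours, silencing often peaks far lower, and the leaf density can cost you roughly three quarters of your silenced plants. Stress or defence responses may be responsible, though that is unproven.

So fix the density first. Resuspend the cells in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, and dilute to 0.4. Soak germinated seeds for one day and sow them, leaving out vacuum, surfactant and antioxidants. Evidence for that exact optimum is thin, so run replicate batches at 0.2, 0.6, 0.8 and 1.0 alongside, each with an empty-vector control. Score survival and true-leaf bleaching at about three weeks, and confirm transporter knockdown in roots by RT-qPCR at grafting age.

Now you can place your order. Take the best yield of usable silenced seedlings per seed treated, multiply it by your graft survival fraction, and divide sixty by the result.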